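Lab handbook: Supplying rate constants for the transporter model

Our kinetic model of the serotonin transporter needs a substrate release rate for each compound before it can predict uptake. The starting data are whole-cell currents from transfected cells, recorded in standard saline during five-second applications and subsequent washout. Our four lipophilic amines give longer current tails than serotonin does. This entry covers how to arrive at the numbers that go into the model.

1. Record afresh at external pH 5.5, serotonin included, because acidity limits entry of the neutral base.
2. End each nearly saturating application by switching into 100 µM cocaine, also at pH 5.5, within 100 ms. Even in acid, amine can leak back out and rebind, which the blocker prevents.
3. Fit single exponentials and model only slowness that survives blockade, since the whole difference may vanish. A rate matching serotonin's gives only a lower bound on release.
4. Compare buffer and blocker washouts for each compound, because other laboratories report mixed results.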